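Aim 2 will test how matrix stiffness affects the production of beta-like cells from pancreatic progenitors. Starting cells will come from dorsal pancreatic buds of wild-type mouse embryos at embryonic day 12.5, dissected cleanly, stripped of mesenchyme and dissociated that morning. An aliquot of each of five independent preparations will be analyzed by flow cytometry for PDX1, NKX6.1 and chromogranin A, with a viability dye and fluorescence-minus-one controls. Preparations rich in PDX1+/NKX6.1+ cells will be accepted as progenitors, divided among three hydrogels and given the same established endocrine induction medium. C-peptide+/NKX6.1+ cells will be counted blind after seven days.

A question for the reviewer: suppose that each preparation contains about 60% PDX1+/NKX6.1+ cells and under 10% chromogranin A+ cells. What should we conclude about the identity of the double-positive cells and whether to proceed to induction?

PDX1 and NKX6.1 are expressed together both in pancreatic progenitors and in differentiated beta cells, so the pair alone cannot establish identity. The concern would be that beta cells present at plating persist better on one hydrogel and are later counted as newly produced.

The source tissue makes that unlikely. At embryonic day 12.5, the dorsal bud epithelium consists mainly of progenitors, and the main wave of beta cell differentiation is still to come. The few endocrine cells present mostly express glucagon. These cells have also had no time in culture in which to drift toward another identity.

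The chromogranin A result supports this independently. Even if every chromogranin A+ cell fell within the double-positive gate, more than five sixths of that gate would still lack this marker of endocrine differentiation, and the true overlap is probably much smaller. Some double-positive cells may have just begun endocrine commitment without yet expressing chromogranin A, but that is normal for this stage and compatible with the aim.

Dissociation could favor hardier cells and shift the proportions away from those in the intact bud. However, the aliquot is taken from the dissociated suspension, so it describes the material that will actually be plated. The viability dye guards against nonspecific staining of dead cells, and the fluorescence-minus-one controls support the gates. Clean dissection and removal of mesenchyme make substantial contamination unlikely, and neighboring PDX1+ duodenal or stomach epithelium would not be expected to express NKX6.1.

The remaining 40% probably includes tip cells with little NKX6.1, early endocrine cells and some residual mesenchyme. Because each preparation is divided among all three hydrogels, every stiffness receives the same starting population, and variation between preparations cannot masquerade as a stiffness effect. Stiffness might subsequently act through survival or proliferation as well as differentiation, but each of these contributes to production, which is the stated outcome.

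I would conclude with high confidence that the double-positive cells are predominantly pancreatic progenitors. The acceptance criterion is appropriate for this tissue, and the applicants should proceed to induction as proposed.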